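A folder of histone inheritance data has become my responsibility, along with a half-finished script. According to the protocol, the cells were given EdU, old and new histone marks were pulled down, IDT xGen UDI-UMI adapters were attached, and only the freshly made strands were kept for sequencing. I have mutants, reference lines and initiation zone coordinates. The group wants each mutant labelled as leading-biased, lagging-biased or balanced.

I should put reverse minus forward in the numerator: (R − F)/(R + F), counting fragments by where read 1 maps. If I simply sketched a Y-adapter, I would conclude that read 1 is the nascent sequence and subtract the other way. For this particular product, though, the complement is said to be read, and my sketch would give every biased mutant the opposite label.

First I'll trace how the script assigns strands. If it counts read 2 or exchanges the tracks, the reversal is already there and I must not repeat it.

Next I need a biological anchor, since the adapter claim traces back to the supplier through one methods note. I'll look among the reference lines for H4K20me2 from MCM2-2A cells, and request it with the same adapters if it is missing. That mark strongly prefers the leading strand, so its score should rise from negative to positive as I cross an initiation zone from left to right. If it falls, my sign is backwards. Comparing an unknown mutant with fork directionality cannot settle this, because either answer would look plausible.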